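Choosing tolerated doses of an ethanolic plant extract

Before using a plant extract on cells, as in uptake studies, do not infer tolerance from the top dose. On Caco-2 (TC7) intestinal monolayers, ethanolic Achyrocline satureioides extract diluted into medium gives a bell-shaped curve of lactate dehydrogenase (LDH) release. After 3 hours, a high dose reads like untreated medium, while doses four to eight times lower cause as much leakage as a mild detergent. After 22 hours, such leakage starts at doses about fourfold lower still. The 3-hour MTT signal stays high in leaking cultures, so never let it overrule LDH.

The extract precipitates at high doses, leaving less in solution than you added. This might spare the cells, but that has not been shown. Concentrated polyphenols could instead suppress the LDH assay and hide real damage. Spinning out the precipitate should not be expected to change the reading.

Test the working doses themselves at every planned exposure time. A workable design is a twofold series covering them and extending well below, such as 0.044–2.8 mg/mL. Dilute in the stock solvent, then add equal volumes to phenol red-free medium to keep ethanol constant. Include medium-only, vehicle and full-lysis controls, and calculate percentage release as 100 × (treated − vehicle) / (lysis − vehicle).

To estimate precipitation, read cell-free mixtures at 370 nm for flavonoids, before and after a 4-minute low-speed spin. Percentage loss is 100 × (before − after) / before. Good solubility does not rule out assay interference.

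Alongside the series, check for interference by adding each dilution, and vehicle alone, to a fixed amount of cell lysate. If the extract lowers the LDH signal, switch to another membrane assay, such as dye exclusion. If the signal holds, use the LDH curve. If you cannot run this check, distrust low readings above any damaging dose.

The reversal is known for this one extract and cell clone. Whether it occurs with other plants, other cell lines or serum-containing medium is not established. The same plant's aqueous extract causes little leakage and no precipitate up to about 1.4 mg/mL, but it also differs in composition, so soluble extracts still need testing. Where leakage rises steadily with dose and the assay is unaffected, the usual choice of the highest tolerated dose is right.

Set a release limit, for which 10% is a reasonable convention, and measure LDH in the final experimental wells too. Read the curve upward from the lowest dose, extending the series downward if that dose fails. Use only tested doses below the first failure.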